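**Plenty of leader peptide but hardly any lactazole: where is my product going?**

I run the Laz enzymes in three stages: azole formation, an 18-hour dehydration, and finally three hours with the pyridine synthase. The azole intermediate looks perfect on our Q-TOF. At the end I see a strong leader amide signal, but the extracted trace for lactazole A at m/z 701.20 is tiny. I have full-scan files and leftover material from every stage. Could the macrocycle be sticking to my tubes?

**Best answer**

Before changing tubes, reopen your file at m/z 692.20. The released leader suggests that cyclization worked, and your schedule should mainly make Dha4-lactazole, which has lost one more water than the natural compound. Your narrow trace cannot show it.

A perfect azole intermediate still carries five free serines, and all five can react. One usually escapes, apparently because the pyridine synthase closes the ring first. You gave that slow site 18 hours without competition.

Here is how to settle it.

1. Inject the leftover material from stage two. Each azole removes 20.026 Da from the precursor, and each dehydration removes another 18.011 Da. A drop of roughly 90 Da from stage one means five dehydrations, whereas 72 Da means the native four.
2. Work out the expected ring using M(ring) = M(modified precursor) − M(leader amide) − 18.011, with neutral masses throughout.
3. Plot the native 2+ ion and its neighbors 9.005 below and above, each with a window near 0.1 m/z.
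4. Keep your leader trace, and add one spanning about ±100 m/z around the quadruply charged precursor to catch anything uncyclized.
5. Use MS/MS to place the additional water loss. Check the small native peak against authentic material by retention time and fragmentation.

Merging your last two stages will not fix the preparation. When dehydratase and synthase arrive together after azole formation, one serine that should react is left behind, and the main product comes out 18 Da heavy. The synthase's timing sets the direction of the error, though the kinetic explanation rests on endpoints rather than measured rates.

For native material, combine all enzymes at time zero, each at 1–2 µM. Include 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, and leave the mixture at 25 °C overnight.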